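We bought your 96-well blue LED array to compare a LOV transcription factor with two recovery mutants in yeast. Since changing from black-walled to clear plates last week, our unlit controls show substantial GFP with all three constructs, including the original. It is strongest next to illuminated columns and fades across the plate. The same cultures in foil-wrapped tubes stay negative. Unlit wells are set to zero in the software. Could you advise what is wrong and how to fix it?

Your unlit wells are almost certainly receiving light from their neighbours. Clear plastic carries and scatters blue light across the plate, which explains the gradient and the negative foil controls. LOV proteins can respond to very little light over hours, especially slow-recovering variants.

1. Return to black-walled, clear-bottom plates. Seat them flush on the array, ideally with an opaque mask that has one hole per well.
2. Cover the face opposite the LEDs with a matte black lid or breathable black seal, since clear lids and shiny foil can redirect light.
3. Confirm the fix by repeating your layout with a few unlit wells shielded by black tape, plus the foil-wrapped tubes. All should match. If only the untaped wells turn green, look in a darkened room for gaps or LEDs glowing at zero.
4. Start from fresh, dark-grown cultures and handle them under dim red light, because existing GFP takes several divisions to dilute out.

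If you must use clear plates, run one light condition per plate and keep dark controls on a separate, wrapped plate. Empty spacer columns help, but are unlikely to be enough.

Please repeat the mutant comparisons made since the switch. Stray light also reached the illuminated wells and affects each variant differently, so subtracting the background will not rescue those data.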